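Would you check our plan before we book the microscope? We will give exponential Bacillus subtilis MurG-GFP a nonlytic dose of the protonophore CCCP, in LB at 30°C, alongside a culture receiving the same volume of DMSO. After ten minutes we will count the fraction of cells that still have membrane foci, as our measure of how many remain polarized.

Solvent effects are the obvious concern, but your matched DMSO culture covers them. I am less comfortable with treating a protein's attachment as a voltmeter. If a protein doesn't need the potential to bind, losing the potential may simply rearrange the domains that carry it.

MurG apparently belongs in that category, and tracks fluid microdomains. Depolarized cells could therefore keep their foci, and you would overestimate the polarized fraction, perhaps concluding that CCCP had failed.

With valinomycin, the domains cluster, probably gathered by MreB, and MurG remains on the membrane in large foci alongside small ones. Switching to a count of large foci wouldn't be specific either, since lipid II binders produce them too, although vancomycin eliminates the small foci and nisin adds cytosolic signal.

Whether CCCP behaves like valinomycin needs checking. Add a reference with about 10 µg/mL valinomycin and 300 mM KCl, plus its medium control. At 10 and 30 minutes, score large foci, small foci and cytosolic fluorescence individually, and stain with DiIC12, which should show similar patches if the domains cluster. Establish depolarization itself with both DiSC3(5) and GFP-MinD.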